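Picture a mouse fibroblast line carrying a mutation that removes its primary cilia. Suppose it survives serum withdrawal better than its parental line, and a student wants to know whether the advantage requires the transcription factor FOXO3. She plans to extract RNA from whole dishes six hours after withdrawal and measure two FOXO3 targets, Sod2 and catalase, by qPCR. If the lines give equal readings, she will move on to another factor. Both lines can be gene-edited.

These readings arise by pooling many cells and sampling two transcripts at one moment, whereas survival reflects events throughout the treatment.

Question 1: Would equal readings exclude FOXO3?

They would not. In C. elegans daf-10(m79) sensory mutants at 20°C, whole young adults show no rise in the standard FOXO targets sod-3 and mtl-1, although most of their added lifespan needs the worm FOXO, DAF-16. That does not tell us how fibroblasts behave, but a similar mismatch would make her abandon a necessary factor.

Question 2: Which experiment answers her question?

She should knock out Foxo3 in both lines and measure survival in all four. She then compares the mutant-to-parent survival ratio with FOXO3 present and absent. A ratio that moves toward one shows dependence, while an unchanged ratio directs her elsewhere.

Question 3: How should she choose a substitute marker?

She should measure candidates in the same four lines and test the interaction between the two mutations by two-way ANOVA on reference-normalized cycle thresholds. She should adopt only genes whose response to the cilia mutation weakens without FOXO3.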